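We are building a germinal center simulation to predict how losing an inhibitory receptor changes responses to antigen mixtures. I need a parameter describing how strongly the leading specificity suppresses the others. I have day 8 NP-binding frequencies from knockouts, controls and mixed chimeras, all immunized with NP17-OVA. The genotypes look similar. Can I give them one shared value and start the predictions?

Leave that parameter open. NP17-OVA pushes NP dominance close to its ceiling, including in chimeras, so very different suppression strengths could fit your measurements.

Collect calibration data with less hapten. Try around 3 and 9 NP per OVA, confirming in wild types that both specificities persist and their order flips. Stain day 8 germinal centers for NP and OVA in both genotypes, then fit each animal's dominant-to-subdominant ratio, assigning dominance from controls. Higher knockout ratios under both immunogens support separate values. Predictions beyond this early time point will need their own validation.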